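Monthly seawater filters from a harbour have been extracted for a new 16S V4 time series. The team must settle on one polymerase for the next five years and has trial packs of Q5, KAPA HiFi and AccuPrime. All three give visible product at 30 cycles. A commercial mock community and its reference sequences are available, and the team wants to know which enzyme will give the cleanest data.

Choose by the chimera percentage you measure in the mock, together with denoised errors and usable yield. This follows from what happens in the tube.

Each cycle leaves some strands miscopied and others unfinished. Unfinished strands can prime on related genes, producing chimeras. After processing, the two burdens are:

Remaining base errors = raw errors × fraction left by denoising.

Remaining chimeras = chimeras formed × fraction missed by the caller.

The first fraction is roughly a tenth, so fidelity differences end up small in absolute terms. The second is substantial, and formation can range from around one read in a hundred to nearly one in ten, or more, in an order that fidelity does not predict. These sizes rest on limited evidence, so obtain your own.

Sequence mock and harbour DNA with each enzyme at 30 cycles and fewer. Enumerate all two-parent chimeras of the references, and mark mock reads that fit one at least three bases better than any reference. Formation, as a percentage, is 100 × marked reads / all reads. Use the unmarked reads for base errors, and the marked reads your caller retains for its missed fraction.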